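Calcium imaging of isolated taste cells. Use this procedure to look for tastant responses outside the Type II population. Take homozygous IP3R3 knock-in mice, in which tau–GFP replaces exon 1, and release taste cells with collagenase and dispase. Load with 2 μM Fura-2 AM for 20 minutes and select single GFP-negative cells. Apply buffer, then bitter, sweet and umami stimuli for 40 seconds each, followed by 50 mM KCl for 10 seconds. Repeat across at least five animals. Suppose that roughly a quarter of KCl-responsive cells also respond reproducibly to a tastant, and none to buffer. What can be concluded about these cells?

Let's ask what we would see if only Type II cells detected these tastants. Our GFP-negative, KCl-responsive cells should then stay silent, since isolation removes signals from their neighbours.

Could we be picking Type II cells that failed to express GFP? Both IP3R3 alleles are disrupted, so even an unlabelled one would lack its usual calcium release pathway. Type II cells also generally lack the voltage-gated calcium response that KCl reveals. Reporter errors are therefore very unlikely to explain a quarter of our cells.

Fura-2 reports fluorescence, so we should also consider the solutions themselves. Quinine, if used, fluoresces under ultraviolet excitation, and concentrated stimuli can add sodium or osmotic effects that buffer does not test. An optical artefact should affect nearly every cell, however, rather than a reproducible minority. Salt or osmotic sensitivity could affect a subset, so matched solutions matter before we assign a particular receptor or taste quality.

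We can conclude that a subset of excitable cells outside the Type II population, most likely Type III cells, responds to these stimuli without IP3R3 or input from neighbours. We have not yet identified their transduction pathway or shown that they signal to nerves.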